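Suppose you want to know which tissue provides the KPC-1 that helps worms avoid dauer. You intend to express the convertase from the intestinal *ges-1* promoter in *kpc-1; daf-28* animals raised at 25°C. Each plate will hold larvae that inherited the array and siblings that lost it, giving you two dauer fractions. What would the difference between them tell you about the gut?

Start with what produces those fractions. Siblings enter dauer at a frequency S, and array carriers at a frequency T. With D as the frequency in *daf-28* alone, the share of the defect repaired is R = (S − T)/(S − D).

R rises whenever the array supplies enough useful activity. Nothing in it measures where native enzyme comes from. Indeed, KPC-1 rescues this assay from either neurons or intestine, so a high intestinal R cannot single out the gut.

It follows that you need R for several tissues. Build neuronal, intestinal and muscle constructs, verify each with a co-transcribed reporter, and calculate R for two or three lines apiece. Measure every tissue, because labs differ in what they find and convertases often rescue fully from one cell group only.

Finally, a claim about normal supply requires taking that supply away. Tissue-specific removal, paired with single-copy rescue, is the first thing to try, though it is not validated here and overlapping sources may conceal an effect. Report rescuing constructs as sufficient, and attempt removal before naming a source.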